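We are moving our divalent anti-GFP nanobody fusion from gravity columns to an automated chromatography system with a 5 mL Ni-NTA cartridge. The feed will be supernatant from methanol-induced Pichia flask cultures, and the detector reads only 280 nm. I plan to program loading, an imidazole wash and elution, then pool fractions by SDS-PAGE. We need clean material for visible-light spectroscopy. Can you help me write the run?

Reserve an extra inlet for 1% lauryldimethylamine N-oxide (LDAO). These fusions can carry a yellow pigment through the imidazole wash, and neither your 280 nm trace nor your gel will distinguish that material from clean protein. LDAO strips the color on Ni-NTA with no noticeable drop in yield. Hands-on experience shows that 1 M salt and Triton X-100 leave it in place.

Prepare all lines in 20 mM Tris, 150 mM NaCl, pH 8.0, and program these blocks after loading:

1. Run 100 mL of 20 mM imidazole.
2. Run 100 mL of 1% LDAO, which is 20 cartridge volumes.
3. Run 150 mL of plain buffer, which is 30 cartridge volumes.
4. Elute with 300 mM imidazole.

Scan the pool on a separate spectrophotometer against elution buffer, expecting no detectable signal from 350 to 500 nm. Detergent carryover has not been quantified, so assay it if your measurements are sensitive to it. Antigen binding is known to survive in one fusion. Confirm GFP binding against a portion washed without LDAO, and if it holds, save this program as your default.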